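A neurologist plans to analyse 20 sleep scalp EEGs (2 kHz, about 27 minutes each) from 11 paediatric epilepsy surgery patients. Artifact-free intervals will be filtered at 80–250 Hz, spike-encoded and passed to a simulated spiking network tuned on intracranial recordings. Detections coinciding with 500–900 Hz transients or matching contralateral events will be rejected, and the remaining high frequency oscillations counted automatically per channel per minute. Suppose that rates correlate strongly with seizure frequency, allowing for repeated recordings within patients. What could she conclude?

My first thought is whether children with more seizures simply produce more artifact, since muscle activity overlaps your 80–250 Hz band. However, you use clean sleep intervals and reject both very fast transients and matching contralateral events. The remaining artifact would have to dominate the counts and closely track seizure frequency, which seems unlikely.

A detector tuned intracranially may miss weaker scalp events, but that would mainly lower counts and weaken a correlation. Sharp epileptic spikes can also ring when filtered and resemble oscillations. Scalp spikes generally carry little power this high, so I would not expect ringing to dominate, although inspecting a sample of unfiltered detections would help confirm what is being counted.

You could conclude that the automatically detected scalp high frequency oscillation rate is associated with seizure frequency in these children, supporting it as a candidate non-invasive marker of epilepsy severity and the spiking network as a workable way to measure it. With 11 surgical patients, that does not yet establish that it predicts an individual child's course, adds information beyond spike counts, or generalises to other epilepsies.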